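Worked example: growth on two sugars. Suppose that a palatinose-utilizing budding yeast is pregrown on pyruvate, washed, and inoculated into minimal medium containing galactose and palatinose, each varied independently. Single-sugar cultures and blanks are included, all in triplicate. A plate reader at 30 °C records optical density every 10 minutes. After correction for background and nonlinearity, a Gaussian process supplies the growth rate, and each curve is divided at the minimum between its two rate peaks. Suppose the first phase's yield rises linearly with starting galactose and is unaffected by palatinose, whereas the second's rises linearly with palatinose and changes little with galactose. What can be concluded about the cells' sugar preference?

Optical density measures growth, so two peaks alone could mean that the cells consume both sugars together and then respire the ethanol they made. The yields test this. Joint consumption would make the first yield rise with palatinose, and a second phase fed by ethanol would increase substantially with both sugars. Neither happens. The first yield follows only galactose, and the second follows palatinose with little contribution from galactose, so each phase is fuelled mainly by its own sugar. The cells therefore prefer galactose and use the sugars in sequence, growing on galactose first and switching to palatinose once it is largely spent.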